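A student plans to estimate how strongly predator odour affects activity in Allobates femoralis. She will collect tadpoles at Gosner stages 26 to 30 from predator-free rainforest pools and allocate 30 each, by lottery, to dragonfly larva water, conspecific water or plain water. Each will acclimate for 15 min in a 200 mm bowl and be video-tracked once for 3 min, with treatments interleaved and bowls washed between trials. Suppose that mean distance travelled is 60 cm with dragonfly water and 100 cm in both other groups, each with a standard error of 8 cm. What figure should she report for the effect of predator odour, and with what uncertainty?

The effect is the difference in mean distance between dragonfly water and plain water, which is 60 − 100 = −40 cm. The conspecific group also averaged 100 cm, so there is no sign that water which has simply held another animal causes the reduction.

Each tadpole was tested once and the groups were not matched for size, so it is reasonable to ask whether the dragonfly group happened to contain smaller, slower swimmers. Allocation was by lottery, however, so size has no systematic link with treatment. Variation in swimming due to size is already part of the spread within each group, and the standard errors therefore allow for chance imbalances. With 30 animals per group from a narrow range of stages, an imbalance large enough to put one group 40% below both others is very unlikely. Size matching might have improved precision, but the estimate is valid without it.

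Because the groups are independent, the standard error of the difference is √(8² + 8²), or 11.3 cm. With about 58 degrees of freedom, the 95% margin is 2.0 × 11.3, or about 23 cm. The difference is roughly 3.5 standard errors from zero, corresponding to a p value near 0.001. The comparison with conspecific water gives the same figures.

As a proportion, the tadpoles in dragonfly water travelled 0.60 times as far as the controls. Allowing for uncertainty in both means gives an approximate 95% interval of 0.44 to 0.82 for that ratio.

She should report that dragonfly odour reduced the distance travelled in 3 min by 40 cm relative to plain water (standard error 11 cm; 95% confidence interval about 17 to 63 cm), a reduction of 40% (roughly 18% to 56%).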